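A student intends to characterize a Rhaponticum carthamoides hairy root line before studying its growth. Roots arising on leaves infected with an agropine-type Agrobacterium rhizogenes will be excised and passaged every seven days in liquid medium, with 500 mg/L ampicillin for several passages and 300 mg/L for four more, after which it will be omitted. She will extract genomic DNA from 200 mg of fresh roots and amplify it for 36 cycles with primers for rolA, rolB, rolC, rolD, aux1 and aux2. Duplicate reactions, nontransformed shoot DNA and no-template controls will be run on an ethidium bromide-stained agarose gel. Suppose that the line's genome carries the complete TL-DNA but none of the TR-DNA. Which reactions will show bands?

Let's draw the two pieces of DNA that an agropine-type Ri plasmid can transfer. TL carries rolA, rolB, rolC and rolD, while TR carries aux1 and aux2. They can integrate independently, and our root cells have only TL, which they copy at every division.

The bacterium carries both, so we should ask whether it could still be there at extraction. At 36 cycles, a modest number of survivors could give us misleading aux bands. Let's follow one clinging to the excised root. It lands in 500 mg/L ampicillin, where trying to grow damages its wall. The drug decays during the week, helped by any bacterial β-lactamase, but on day seven we discard the medium and supply a fresh dose. This happens for several passages, then four more at 300 mg/L, so our bacterium faces roughly two months of killing and dilution while the root makes new tissue. DNA from its dead neighbours is degraded and washed away too.

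If it survives all that, we then remove the antibiotic and leave it in sugar-rich liquid. Dividing every few hours, it would usually cloud the flask within a passage or two. A sheltered cell could persist quietly, but in a line growing cleanly without antibiotic, that is the less likely outcome. Sampling after those clean passages and adding a virG or virD2 reaction, which targets DNA outside the transferred regions, would confirm it. Meanwhile, 200 mg of roots gives us ample copies of the integrated genes.

So we expect bands of the predicted sizes for rolA, rolB, rolC and rolD in both duplicates of the hairy root DNA, and none for aux1 or aux2. The nontransformed shoot DNA and no-template controls should be blank for all six primer pairs, apart from possible primer dimers.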